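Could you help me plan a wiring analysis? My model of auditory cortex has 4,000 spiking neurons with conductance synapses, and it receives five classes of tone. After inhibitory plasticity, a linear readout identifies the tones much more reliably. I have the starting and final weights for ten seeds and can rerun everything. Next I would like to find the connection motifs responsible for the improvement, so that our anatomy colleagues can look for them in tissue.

First establish whether any motif is needed. Stronger inhibition alone can keep firing asynchronous and recover nearly all of such an improvement.

For each seed, calculate the balance g before and after training. It is inhibition divided by excitation, each measured as mean peak conductance × decay time × distance from resting to reversal potential. Draw a new network from your starting distribution, multiply its inhibitory weights by g_trained/g_initial, and play the same tones with plasticity off. Confirm that rates, interval variability, correlations and leading principal component variance resemble the trained network's. If they differ, tune g using those statistics.

Fit each frozen network its own readout. From held-out accuracies, calculate (trained − matched)/(trained − initial), with an interval across seeds. This is the share of the gain left for motifs to explain.

Shuffling the learned weights cannot settle this, because it can deprive strongly driven cells of inhibition and ruin decoding even when random wiring would suffice.

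Pursue motifs if a clear share remains. Otherwise, try less distinguishable tones before committing your colleagues' time.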